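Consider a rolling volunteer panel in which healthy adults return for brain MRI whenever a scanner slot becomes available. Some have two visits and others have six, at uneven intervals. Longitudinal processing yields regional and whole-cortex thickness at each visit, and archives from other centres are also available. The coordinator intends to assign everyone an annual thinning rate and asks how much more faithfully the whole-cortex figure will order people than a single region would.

Begin by separating true slope variance from error variance, because averaging acts on both. Write thickness, in percent, as y = a + bt + e. Slopes b vary between people with variance S, and errors e have variance E.

With linear change and errors independent across visits, a fitted slope has error variance E/T, where T = Σ(t − mean t)². Reliability for that schedule is therefore S/(S + E/T).

Now average k similar regions whose slopes correlate at p and whose errors correlate at q. S is multiplied by p + (1 − p)/k, and E by q + (1 − q)/k. The intuitive k-fold gain requires p = 1 and q = 0. In healthy adults the multipliers are roughly alike, leaving the mean near or slightly above a typical region.

These correlations are not well established, so estimate the components directly. Obtain S from slopes adjusted for age, sex and scanner, using four or more scans over more than four years. Obtain E from separate-day rescans: percentage differences contain two errors, so halve their variance. Repeat across cohorts, since exact ranks are unstable.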